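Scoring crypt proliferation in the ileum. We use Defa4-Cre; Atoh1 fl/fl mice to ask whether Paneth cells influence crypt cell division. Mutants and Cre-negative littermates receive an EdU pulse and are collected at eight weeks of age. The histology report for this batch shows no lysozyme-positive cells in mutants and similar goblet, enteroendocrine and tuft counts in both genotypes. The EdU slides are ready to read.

1. Check the collection age. By roughly six months, this cross can lose secretory cells broadly in the small intestine while sparing the colon, so it needs validation at the age of use. These mice are eight weeks old with their other lineages intact, so proceed as usual.
2. Count EdU-positive nuclei in well-oriented crypts, blind to genotype to avoid bias.
3. Compare genotypes using one mean per mouse, because crypts within an animal are not independent.
4. Interpret a difference as an effect of Paneth loss, since that is the missing lineage.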